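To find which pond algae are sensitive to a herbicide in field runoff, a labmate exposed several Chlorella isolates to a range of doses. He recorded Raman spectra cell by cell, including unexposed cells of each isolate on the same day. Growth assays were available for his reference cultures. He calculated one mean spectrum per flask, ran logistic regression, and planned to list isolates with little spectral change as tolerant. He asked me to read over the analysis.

I told him that a small mean change does not establish tolerance. Close to an inhibitory dose, sensitive cells may move in either direction along one set of bands while their neighbours stay put. The flask mean then hides the response. Logistic regression on single spectra would also struggle, since its linear boundary cannot assign both ends to one class and the centre to another.

I suggested subtracting the isolate's same-day unexposed mean from every corrected, normalised spectrum, controls included, and plotting the leading principal component scores to look for two tails. He should then train a radial-kernel support vector machine on the full differences from sensitive references, contrasting unexposed cells with cells at growth-stopping doses. Each new cell casts one vote, and a flask counts as affected when most of its cells do. Opposite responders then add to the same tally.

The pattern is known from a few bacterial strains, and algae may differ. He should test both analyses against growth on days left out of training. If the cells all shift one way, his averages may suffice.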